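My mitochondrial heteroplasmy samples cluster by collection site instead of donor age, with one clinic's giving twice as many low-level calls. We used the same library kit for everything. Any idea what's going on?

My best bet is a difference in how that clinic collects, stores or extracts samples, with DNA damage producing the extra calls. A shared library kit wouldn't remove that.

The quickest check is to plot substitution type, allele fraction and position by clinic. I'd consider these causes in order:

1. DNA damage gives excess G>T/C>A from oxidation or C>T/G>A from deamination. Real heteroplasmies are mostly transitions too, so look for read orientation bias or clustering at read ends. Filter on those features, and use enzymatic repair before remaking libraries.
2. Contamination gives minor alleles at similar fractions that together match another haplogroup or donor. Run Haplocheck, compare directly against your other donors, and re-extract affected samples.
3. Nuclear copies of mtDNA (NUMTs) contribute more when mitochondrial copy number is low, which varies with extraction method and platelet content. Expect the same variants across unrelated donors. Align to the whole genome, filter on mapping quality and flag known NUMT alleles.
4. Different source material can give real differences, for example buccal swabs versus blood. Compare within a sample type.

Ask the clinic about sample type, tubes, time to freezing and extraction method. Also check whether its samples had lower DNA input, different depth or their own plate or run, since site may be standing in for batch.

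Then downsample to equal deduplicated depth and call again at 1%, 2% and 5%. To confirm, re-extract about six samples each from that clinic and another, matched for age, and prepare duplicate libraries in one batch. Damage calls will rarely repeat, whereas real variants, NUMTs and contamination at collection will.

If you can't resequence, use the lowest threshold at which the site difference disappears and include site as a covariate. Check the age trend within each clinic too, because age effects in blood can be modest and needn't drive the clustering even in clean data.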